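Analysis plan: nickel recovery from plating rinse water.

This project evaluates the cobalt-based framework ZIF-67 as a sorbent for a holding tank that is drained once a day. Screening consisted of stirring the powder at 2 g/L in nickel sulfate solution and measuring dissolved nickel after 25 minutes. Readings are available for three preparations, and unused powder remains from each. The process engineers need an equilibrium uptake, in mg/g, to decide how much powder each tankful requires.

The screening values will be labelled as 25-minute uptake and will not set the dose. Frameworks of this family can transform in metal salt solutions, and a transforming solid may give back metal it has already captured. An early value is therefore no guaranteed minimum. Matching replicates and surplus powder offer no protection, because every flask may undergo the same change.

1. We will run triplicate flasks for each of 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and 6 and 24 hours, filtering immediately.
2. We will compute q = (C₀ − Cₜ)V/m from the starting and current nickel concentrations, solution volume and initial powder mass. The quantity C₀V/m is only a ceiling.
3. Before any fitting, we will plot dissolved nickel against time. A trough followed by a rise larger than replicate scatter will count as release.
4. The design uptake will come from the late plateau, where several successive points agree within error. This decision matters most, since dosing from a peak would leave the tank short of sorbent. Any peak will be listed separately as transient, and sampling will be extended if values are still drifting.
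5. We will use the pseudo-second-order model, t/q = 1/(kqₑ²) + t/qₑ, with rate constant k and equilibrium uptake qₑ, only if uptake does not decline. It cannot represent release, and a curved plot of t/q against t will be treated as a warning.
6. We will compare diffraction patterns of fresh and exposed powder, then weigh and digest the recovered solid to balance nickel and cobalt. If the phase has changed, the plateau will be assigned to the transformed material.

Copper uptake on the related ZIF-8 can settle a fifth to a quarter below its half-hour value, but findings differ between laboratories. We will apply no borrowed correction, and our own curve will establish whether nickel is released at all. Literature comparisons will require similar contact times and metal-to-sorbent ratios.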